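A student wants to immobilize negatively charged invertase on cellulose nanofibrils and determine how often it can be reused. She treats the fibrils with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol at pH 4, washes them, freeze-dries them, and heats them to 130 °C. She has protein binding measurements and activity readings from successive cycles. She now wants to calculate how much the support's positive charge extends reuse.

**What must she establish before interpreting the cycles?**

She must show that the support is actually positive. At pH 4, the silane probably remains too little condensed to survive washing, leaving almost nothing to cure. She should rinse enzyme-free support with ethanol and compare it with untreated fibrils. A negative zeta potential and no added infrared band near 2850 cm⁻¹ would indicate failed modification.

**How should she replace a failed support?**

She should react it at pH 8 for a day before any washing. One gram of cellulose needs 83 mL of 42 wt% methanolic silane, first stirred for two hours in 333 mL water at that pH. She adds 33 g of 3 wt% fibrils dispersed in 133 mL methanol, corrects the pH, and stirs without heat. After 24 hours, she washes, freeze-dries, cures at 110 °C for an hour, and verifies the charge.

**Would better reuse then prove that charge is responsible?**

It would not, because the treatment also adds hydrophobic chains and creates aggregates. She should inspect the support microscopically, repeat the cycles alongside untreated fibrils, and attribute any difference to the treatment as a whole.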